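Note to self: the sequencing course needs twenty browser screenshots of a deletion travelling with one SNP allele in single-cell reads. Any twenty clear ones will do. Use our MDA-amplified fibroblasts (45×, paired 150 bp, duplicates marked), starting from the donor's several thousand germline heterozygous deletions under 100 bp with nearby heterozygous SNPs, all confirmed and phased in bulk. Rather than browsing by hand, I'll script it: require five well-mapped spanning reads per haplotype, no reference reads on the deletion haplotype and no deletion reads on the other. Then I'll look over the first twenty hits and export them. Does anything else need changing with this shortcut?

MDA amplifies the two haplotypes unevenly and sometimes loses one altogether. Requiring five spanning reads from each excludes sites with complete dropout, and with several thousand candidates at 45×, even a pass rate of one percent would supply about twenty or more. Those reads may descend from only a few early copies, which duplicate marking cannot reveal. That would matter if they were independent evidence for a new mutation, but these deletions and their phase are already established in bulk.

The polymerase can also slip in repeats or form chimeras, placing an allele on the wrong haplotype. Such reads will generally cause a site to fail the zero-conflict rule. An artefact is very unlikely to replace the true pattern cleanly on both haplotypes at a known germline site. Fragmentation and 150 bp reads limit how far apart the SNP and deletion can be, but the spanning requirement simply selects pairs that are close enough.

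Alignment has its own effects, since longer deletions may be soft-clipped and reads ending within a repeat may look like reference. The script will therefore favour short deletions in unique sequence and discard some perfectly real ones. This would bias an estimate of sensitivity or of how often single-cell reads agree with bulk. For teaching pictures, where any twenty clear examples will do, it favours just the sites you want. An untidy display that survives the filter will be apparent when you look over the hits, as you already intend to.

Nothing else needs changing. Run the script, look through the first twenty and export them.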